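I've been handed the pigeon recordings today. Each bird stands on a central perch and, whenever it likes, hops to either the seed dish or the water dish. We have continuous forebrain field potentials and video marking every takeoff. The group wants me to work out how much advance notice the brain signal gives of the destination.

Sample past-only windows regularly throughout perching, without reference to takeoff. I'll label them seed, water or nothing within several horizons, keep natural frequencies, and test whether the signal reduces held-out log loss for destination, separately from timing.

Aligning to takeoff would hide states that led nowhere, so I could get a long accuracy ramp reflecting only how slowly the signal relaxes. Shuffled labels wouldn't expose that. I'll compare any aligned curve with simulated matching dynamics and randomly gated hops. This concern comes from models, so real forecasting remains possible.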